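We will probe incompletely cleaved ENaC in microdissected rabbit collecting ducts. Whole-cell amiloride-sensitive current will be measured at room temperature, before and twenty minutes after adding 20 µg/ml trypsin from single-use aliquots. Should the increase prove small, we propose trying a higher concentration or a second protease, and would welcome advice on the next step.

**Review:** Both fallbacks assume that little happened during the unobserved interval. A short-lived effect would look equally disappointing. Mineralized gels implanted under mouse skin can show mineral early and none at later scans, possibly because their growth factors give only temporary support.

Your endpoint may be such a scan. In mouse tubules, trypsin-stimulated current usually peaks within 3–5 minutes and then diminishes, probably through degradation, while early collecting duct current rises even untreated. If rabbits are similar, you could wrongly dismiss a working enzyme.

First obtain treated and mock time courses, cycling 4 µM amiloride every two minutes. Unless these put the peak elsewhere, fix the reading at +3 minutes. Normalize each cell to its −1 minute cycle, and subtract the mock cells' mean normalized value at that same reading time.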